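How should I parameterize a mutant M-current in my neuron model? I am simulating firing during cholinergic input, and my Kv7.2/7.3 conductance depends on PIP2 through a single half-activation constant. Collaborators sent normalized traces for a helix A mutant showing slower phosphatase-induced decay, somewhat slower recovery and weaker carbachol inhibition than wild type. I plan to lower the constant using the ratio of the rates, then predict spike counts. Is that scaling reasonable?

**Best answer:** You might be moving the constant the wrong way. Some mutants resist both manipulations while needing more PIP2, and the rate ratio can still falsely imply tighter binding.

Ask for unnormalized densities at +40 mV, with and without PIP5K to boost PIP2. Calculate boosted mean over basal mean for each channel. If the mutant starts low despite normal surface expression, gains more and catches up with wild type, raise its constant. Fit decay and recovery with separate kinetic parameters. Until those data arrive, simulate both directions, because your predicted resting excitability could flip.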